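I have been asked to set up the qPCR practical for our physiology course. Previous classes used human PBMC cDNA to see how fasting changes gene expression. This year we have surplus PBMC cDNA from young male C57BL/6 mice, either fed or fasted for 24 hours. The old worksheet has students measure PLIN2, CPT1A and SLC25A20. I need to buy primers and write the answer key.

Simply buying mouse versions would leave my students thinking nothing worked. Those PPARα targets climb in people, whereas in these mice I should expect Plin2 to drop and the other two to show no clear rise. I need the SREBP-1 pathway, which quietens as insulin falls. I will buy primers for Srebf1, Insig1 and Scd1, and my key will predict lower reference-normalized expression of each after fasting. Other labs have had mixed results, though, so I will run one plate myself before printing anything.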